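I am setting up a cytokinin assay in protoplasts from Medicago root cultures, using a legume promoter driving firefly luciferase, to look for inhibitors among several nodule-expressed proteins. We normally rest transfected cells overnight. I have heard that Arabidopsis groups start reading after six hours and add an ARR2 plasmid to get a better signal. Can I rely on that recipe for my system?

Treat it as a promising starting point. With ARR5 luciferase in Arabidopsis suspension-culture protoplasts, an overnight rest pushes up the baseline and badly erodes induction. Six hours is clearly better there, though another hour might be better still. Without ARR2 the response stays small, while 0.5–2 µg alongside 3 µg of reporter increases it about sevenfold or more.

Those figures need not carry over to Medicago. Even changing the promoter matters: a WUS reporter usually wants eight hours, and ARR2 only about doubles its response.

Use a single preparation to compare starting at six to eight hours with your normal rest. Include replicated mock and cytokinin wells, with and without ARR2, at equal total DNA. For each condition, subtract mock from treated curve area and weigh the difference against the variation among replicates.

ARR2 also hides the inhibitory activity of ARR4, ARR7 and ARR15, so a brighter assay could cost you real hits. Take the start time that separates treatment from mock most clearly, and if ARR2 helps, screen every nodule protein both with and without it.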